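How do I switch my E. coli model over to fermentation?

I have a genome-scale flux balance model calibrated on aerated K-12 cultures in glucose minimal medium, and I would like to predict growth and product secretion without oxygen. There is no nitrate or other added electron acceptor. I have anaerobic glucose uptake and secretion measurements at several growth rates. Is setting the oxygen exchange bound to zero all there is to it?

**Accepted answer**

You also need new ATP maintenance parameters. The total is J = NGAM + GAM × μ, where μ is growth rate, NGAM is the non-growth-associated cost and GAM is the growth-associated cost. Fitting makes J soak up whatever ATP the model produces beyond its explicit needs, probably including some from overestimated respiratory efficiency.

J is about 70 mmol/gDW/h in fast aerobic growth, but only about 20 anaerobically, where it barely depends on μ. At high fixed glucose uptake, expect the old parameters to give growth roughly a third to a half too low, with excess fermentation products. At slow growth the error shrinks and may reverse.

1. Tabulate your anaerobic rates, setting acetate, ethanol and formate aside.
2. Close oxygen uptake. For each condition, fix growth and succinate secretion at their measured values. Use measured biomass composition if you have it.
3. Zero the old maintenance terms and impose a single ATP hydrolysis flux J. Adjust it until minimum glucose uptake matches your measurement.
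4. Fit both slope and intercept of J against μ. A slope near zero is fine. Simply scaling down the aerobic line keeps the wrong shape.
5. Enter the intercept as the maintenance reaction's lower bound and the slope as GAM in the biomass reaction. Change ATP, water, ADP, phosphate and protons together, leaving building-block ATP intact.

Anyone without anaerobic data can start at GAM near zero and NGAM near 20, then vary both. That already covers protein polymerization, so don't add the old GAM. Distrust it at low uptake, since maintenance alone would need about 8 mmol glucose/gDW/h.

Findings across labs are mixed, so check your predictions against the three withheld products. Also compare fermentative ATP production with precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large surplus suggests inflated maintenance.

Fit again for other organisms, substrates or growth limitations, or for anaerobic respiration.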